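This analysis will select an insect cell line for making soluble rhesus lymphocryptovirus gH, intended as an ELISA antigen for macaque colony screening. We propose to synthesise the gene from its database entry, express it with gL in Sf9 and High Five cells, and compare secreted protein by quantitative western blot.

The sequence will be settled first, by aligning our translated design with PX501811 near residue 614. The RefSeq entry, NC_006146.1, differs there from this infectious clone of the same strain, although the reading frame is preserved. Severely reduced expression of RefSeq gH has been reported from mammalian constructs. Whether that extends to soluble protein in insect cells is unsettled, so we will not rely on the host to avoid it. We will start with PX501811 gH, confirm secretion at small scale, and select the line giving more protein per millilitre.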